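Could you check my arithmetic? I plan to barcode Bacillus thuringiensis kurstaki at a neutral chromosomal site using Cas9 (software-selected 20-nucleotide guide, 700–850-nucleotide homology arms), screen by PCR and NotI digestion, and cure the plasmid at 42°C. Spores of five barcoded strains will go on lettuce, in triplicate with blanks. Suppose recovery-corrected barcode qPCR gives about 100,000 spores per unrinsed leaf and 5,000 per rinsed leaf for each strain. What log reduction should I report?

The reduction is the base-10 logarithm of the unrinsed count divided by the rinsed count. Here that is 100,000 divided by 5,000, or 20-fold, and log10(20) is 1.30.

The main thing that could distort this is that qPCR counts barcode copies, including any in free DNA or dead cells. If free DNA made up half the starting signal and all rinsed away, you would overstate spore removal by 0.3 log. With well-washed spores it should be a much smaller share, and nothing you describe suggests otherwise. Dead spores matter little when you are measuring physical removal by rinsing, and your correction already addresses recovery.

I also considered the 42°C curing step, which can cause kurstaki to lose native plasmids, including those carrying crystal protein genes. That would matter if you claimed that these strains behave exactly like the parent or a commercial spray. It would not remove a chromosomal barcode or alter the ratio you measured for the strains themselves.

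Report a 1.3 log10 reduction per leaf for each barcoded strain, equivalent to 95% removal, with 5% remaining. Describe it as removal measured by recovery-corrected barcode qPCR, since the assay does not measure killing.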